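After stalled ribosome–nascent chain complexes are incubated at intermediate urea concentrations, their peptidyl-tRNA runs faster (lower) on low-pH Bis-Tris SDS gels. SDS does not erase the sample's history. If you expect level bands across a urea series, you could mistake the dip for protein cleavage or unfolding, or miss signal by quantifying at a fixed height.

The shift depends on the attached tRNA, and digesting the tRNA with RNase A makes migration uniform. What happens to the tRNA is unknown. A change in its shape is one untested explanation, and partial cutting by a contaminating RNase is another.

To identify the bands, digest a portion of each sample with RNase A and run it beside the undigested portion. Digest after the urea incubation and after quenching any labelling, because freeing the chain can change its folding. Keep both portions, because digestion erases the distinction between tRNA-bound and released chains.

In cysteine-labelling assays, measure folding from the labelled fraction of the signal, placing quantification boxes lane by lane. Practical experience is that the shift does not interfere with this measurement. Ribosomes dissociate at high urea, however, so fit only points below about 3 M unless you have verified their integrity above that.

The effect is established for SecM-stalled E. coli complexes carrying the FLN5 filamin domain, labelled with PEG-maleimide and run on 12% gels at pH 5.7. Other proteins, tRNAs and gels may also be affected.

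For a different system, compare digested and undigested portions across your whole urea series. Confirm that undigested bands run above digested ones; otherwise, digestion failed or the tRNA was already lost. If only the undigested band dips, quantify lane by lane. If both sets are level, quantify as usual. If digested bands are uneven, look for incomplete digestion, proteolysis or gel distortion. This check detects the shift but does not show that the tRNA or ribosome is intact.

The usual reading still applies where there is no tRNA. Expect level bands for isolated proteins. When a band runs below the full-length, unlabelled free chain after complete RNase digestion, suspect proteolysis or truncation. When digestion removes the dip, attribute it to the tRNA and judge folding by labelling rather than band position.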